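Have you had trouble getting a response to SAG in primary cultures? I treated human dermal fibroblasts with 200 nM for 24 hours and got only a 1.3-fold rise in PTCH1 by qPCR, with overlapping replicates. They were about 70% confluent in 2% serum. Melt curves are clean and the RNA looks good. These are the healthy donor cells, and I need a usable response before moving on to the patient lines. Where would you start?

I'd start by getting the cells properly ciliated. SAG signalling depends on the primary cilium, and at 70% confluence in 2% serum many fibroblasts will still be cycling. Grow them to full confluence, switch to 0 to 0.5% serum for 48 hours, then treat in that medium. Try vehicle and 100, 200 and 500 nM SAG, harvesting at 24 and 48 hours. Avoid going much above 1 µM, where the response can fall.

Measure GLI1 alongside PTCH1, because its lower baseline usually gives a clearer induction. Human dermal fibroblasts often respond modestly, so a reproducible few-fold rise may be all you get.

On the same run, stain a coverslip for ARL13B and acetylated tubulin, and include confluent, starved NIH/3T3 cells if you can, with mouse primers. If well under half your fibroblasts are ciliated, starve for 72 hours or thaw an earlier passage. If the 3T3s also fail, replace the SAG and freeze it in single-use aliquots.

If cilia and drug are both fine but GLI1 stays flat, try another healthy donor, since lines vary considerably. Your fallback is scoring SMO accumulation in cilia after SAG, although that can miss defects further downstream. Once it works, match passage and density across lines, and count cilia in the patient cells too, so you can distinguish poor ciliation from poor signalling.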